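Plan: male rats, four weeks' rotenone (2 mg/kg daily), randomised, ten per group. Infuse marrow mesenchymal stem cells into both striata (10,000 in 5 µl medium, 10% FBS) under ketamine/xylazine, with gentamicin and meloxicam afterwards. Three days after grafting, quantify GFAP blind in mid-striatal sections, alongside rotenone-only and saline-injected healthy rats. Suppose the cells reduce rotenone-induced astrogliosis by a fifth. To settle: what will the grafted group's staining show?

GFAP rises in astrocytes after almost any brain injury. A needle track, 5 µl of fluid, foreign serum proteins and dying graft cells all provoke it, and the response is strong by day three. Meloxicam will not abolish it. Only the grafted rats receive this insult, and the sections come from the injected region.

Their staining will therefore probably exceed that of rotenone-only rats, especially around the track, and be well above healthy controls. A one-fifth reduction in rotenone-induced gliosis is likely to be swamped, making helpful cells look useless or harmful. Add rotenone rats infused with cell-free medium under identical surgery and drugs, and compare against those, ideally also at a later time.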